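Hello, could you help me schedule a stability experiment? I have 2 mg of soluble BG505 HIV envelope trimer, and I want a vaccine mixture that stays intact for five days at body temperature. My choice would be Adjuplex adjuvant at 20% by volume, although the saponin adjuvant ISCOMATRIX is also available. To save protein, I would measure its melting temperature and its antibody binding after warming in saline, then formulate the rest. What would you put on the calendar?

Binding signals come from sites that survive in the particular liquid tested. BG505 lasts a week in 37°C saline, yet Adjuplex leaves its apex and receptor site undetectable within three days.

Schedule warm saline and your real mixture together, sampling on days 0, 1, 3 and 7. Run native gels and biolayer interferometry with apex, receptor-site and open-form antibodies.

ISCOMATRIX saves only about half the binding over a week. Glutaraldehyde cross-linking stabilizes BG505 for that week in either adjuvant, but can weaken some binding. Include cross-linked trimer, and pick whichever preparation retains its band and your required sites.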